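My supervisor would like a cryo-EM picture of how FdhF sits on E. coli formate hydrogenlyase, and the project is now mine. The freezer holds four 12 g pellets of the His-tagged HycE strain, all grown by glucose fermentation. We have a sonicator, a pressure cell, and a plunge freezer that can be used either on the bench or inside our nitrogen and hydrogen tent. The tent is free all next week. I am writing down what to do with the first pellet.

I will keep everything on the open bench, from breaking the cells to plunging the grids. The tent would give me highly active hydrogenase with next to no FdhF, whereas air leaves FdhF on a fraction of the complexes. Hydrogen may reduce a metal site in HycF and loosen the contact, although that explanation is unproven.

Either lysis device will do. My buffer is 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. I will isolate membranes, solubilise them in 0.5% LMNG for one hour, and continue in 0.005% through nickel capture and gel filtration. Of the two main species, I will collect the first, since the second has shed its membrane subunits. The other pellets stay frozen until I know how much co-eluting 80 kDa protein I have and mass spectrometry says it is FdhF.

I should warn my supervisor that hydrogen uptake will be roughly twentyfold lower. We can interpret the contacts with HycB and HycF as seen after air exposure, but the [NiFe] region and membrane junction will deserve caution.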